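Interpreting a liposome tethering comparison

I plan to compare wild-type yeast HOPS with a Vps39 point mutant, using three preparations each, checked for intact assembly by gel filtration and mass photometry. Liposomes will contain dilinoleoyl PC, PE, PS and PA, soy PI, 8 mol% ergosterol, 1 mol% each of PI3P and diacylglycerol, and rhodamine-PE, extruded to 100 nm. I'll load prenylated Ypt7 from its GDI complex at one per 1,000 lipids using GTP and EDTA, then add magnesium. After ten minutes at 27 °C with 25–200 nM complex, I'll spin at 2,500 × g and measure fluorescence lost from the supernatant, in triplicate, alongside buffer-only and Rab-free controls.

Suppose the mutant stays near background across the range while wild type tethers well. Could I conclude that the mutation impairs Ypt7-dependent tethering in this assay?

A low-speed spin reports tethering only if single liposomes stay suspended while clusters sediment. Free 100 nm vesicles should barely move at 2,500 × g, and the buffer-only control measures any spontaneous aggregation or loss to the tube. Small clusters may escape too, so a mutant near background could retain some ability to pair vesicles. That limits any claim of complete inactivity, but we are claiming only impairment, over an eightfold concentration range.

Next we can ask whether these membranes let HOPS bypass its Rab. HOPS binds acidic lipids and phosphoinositides, and Vps41 can sense curvature, so small vesicles containing PI3P might cluster without Ypt7. The Rab-free control addresses exactly this, and we would judge wild-type tethering by the signal above it. Dilinoleoyl lipids can oxidize, but they keep the bilayer fluid at 27 °C, and any deterioration in shared liposomes would confront both proteins. Fusion is unlikely without SNAREs, and we are measuring sedimented lipid, so dye dequenching is not the basis of the readout.

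Could loading have failed? EDTA loosens nucleotide binding by removing magnesium, GTP exchanges in, and restoring magnesium secures the active, membrane-anchored Rab. As a rough estimate, one Ypt7 per 1,000 lipids gives several tens on each vesicle, which is ample. Strong Rab-dependent tethering by wild type would show that loading worked and that residual GDI was tolerable.

Finally, a Vps39 mutation might break up the complex, or one purification might be poor. Gel filtration and mass photometry on three preparations make both explanations unlikely. A local folding change could go unseen, but it would still be an effect of the mutation. We just could not say that Ypt7 binding itself is the defective step.

I see little remaining risk to the conclusion as worded, and would go ahead as planned. With that result and the Rab-free controls low, we can conclude with good confidence that the mutation impairs Ypt7-dependent tethering in this assay.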